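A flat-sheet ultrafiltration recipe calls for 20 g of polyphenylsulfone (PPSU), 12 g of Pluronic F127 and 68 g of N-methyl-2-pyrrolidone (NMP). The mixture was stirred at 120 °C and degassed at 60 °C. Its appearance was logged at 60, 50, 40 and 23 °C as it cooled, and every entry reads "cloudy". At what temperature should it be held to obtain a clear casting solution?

This mixture demixes on heating, and more additive lowers the boundary. At this composition it is two-phase from 20 °C to NMP's boiling point, so every entry came from the two-phase region. It follows that no warm hold works, and mixing requires going colder. Because demixing resumes slowly, homogeneity gained in the cold temporarily survives rewarming.

Therefore, chill the sealed flask to about −16 °C, even if it gels. Try overnight, since no duration is established. Let it reach 20–25 °C unheated, confirm clarity and smooth flow, and cast the metastable solution promptly.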